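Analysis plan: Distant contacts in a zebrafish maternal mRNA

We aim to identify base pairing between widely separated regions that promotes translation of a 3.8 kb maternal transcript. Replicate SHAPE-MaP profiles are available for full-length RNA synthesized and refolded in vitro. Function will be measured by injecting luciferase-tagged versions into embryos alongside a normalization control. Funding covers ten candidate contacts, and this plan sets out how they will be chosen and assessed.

We will nominate contacts both with and without the probing data. The profiles reflect the majority conformation in buffer, where contacts that are short-lived or stabilized by embryonic proteins may be absent. Restrained folding can therefore suppress them, and deeper sampling or slight retuning may fail to compensate.

1. We will fold the complete sequence once by thermodynamics alone and once with the added pairing term 2.6 × ln(reactivity + 1) − 0.8 kcal/mol. Pairing distance will be unrestricted, only independently verified structures will be forced, and both ensembles will be sampled.

2. Long-range helices will be pooled and labeled shared, SHAPE-only or thermodynamics-only. Substantial disagreement is expected.

3. These classes will receive four, three and three tests, respectively. Pairing probability will determine rank within a class. We will not average across folds, since that would bury helices unique to one.

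4. No thermodynamics-only helix will be excluded or demoted for high reactivity or a competing local partner. Further probing of the refolded material will not be grounds for exclusion either.

5. We will note complementary segments that the SHAPE model leaves near one another but not paired together, measuring separation as the number of base pairs crossed between them. These will form a reserve list, as proximity is an unvalidated hint.

6. Each contact will be tested with two disruptive mutants and their compensatory combination. For single-mutant activities A and B, expressed as fractions of wild type, independence predicts A × B. A double mutant clearly above A, B and A × B will count as support, including partial rescue. Weak effects will be retested under limiting or competitive conditions.

The strategy has a narrow evidence base, an untested allocation and no known false-positive rate, so we will report successes and failures for every class. Contacts missing from both folds will remain unresolved, particularly because standard folding omits pseudoknots.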